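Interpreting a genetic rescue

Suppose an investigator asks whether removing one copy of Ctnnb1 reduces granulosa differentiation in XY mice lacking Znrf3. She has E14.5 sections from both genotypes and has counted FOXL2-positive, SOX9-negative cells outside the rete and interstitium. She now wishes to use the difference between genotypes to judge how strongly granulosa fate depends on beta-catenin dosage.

A lower count might instead reflect fewer feminised supporting-like cells. These accumulate in Znrf3 mutants, can express Foxl2, and apparently extend outside the rete, inflating her baseline despite the exclusions. She should co-stain for PAX8 and count even faint signal above negative-control background, since Foxl2-rich supporting-like cells express little Pax8. She can then compare genotypes separately for the PAX8-positive and PAX8-negative portions of her count, each divided by gonadal somatic cells. Because this approach is unvalidated and no clean marker is known, her conclusion remains preliminary until single-cell transcriptomes show which population changed.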